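A gene cluster missing from a bacterial genome assembly is easily taken to be missing from the bacterium. Yet at extreme GC content, assemblies begun from short reads can omit whole clusters despite deep coverage, possibly through library bias or collapsed repeats.

Transfer RNA genes also vanish from draft genomes. Many lie in repeats longer than a read, which break the assembly and drop out however many reads are added. In both cases, a method consistently loses one kind of sequence, and the loss passes for biology.

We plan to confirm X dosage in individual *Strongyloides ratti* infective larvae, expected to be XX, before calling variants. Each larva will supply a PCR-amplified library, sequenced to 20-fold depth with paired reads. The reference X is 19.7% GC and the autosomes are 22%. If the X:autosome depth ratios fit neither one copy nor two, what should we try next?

This plan also infers what a genome contains from what a method recovers, so more reads would repeat any selective loss. The X corresponds to the missing genes, although it is thinned rather than omitted, which makes calibration possible.

XX larvae can give ratios near 0.68, probably because PCR under-represents their slightly AT-richer X. That could be mistaken for partial chromosome loss or, in a pool, for 64% males. Results vary between laboratories, so establish your own female baseline.

1. Prepare replicate libraries from gonad-free tissue of morphologically identified females, matching DNA input, polymerase, cycle number, platform and mapping filters.
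2. Measure their X:autosome ratio, b.
3. Divide each larva's ratio, R, by b. Two copies should give about 1, and one copy about 0.5.
4. Confirm that the corrected ratio holds across GC bins and X scaffolds before assigning dosage.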